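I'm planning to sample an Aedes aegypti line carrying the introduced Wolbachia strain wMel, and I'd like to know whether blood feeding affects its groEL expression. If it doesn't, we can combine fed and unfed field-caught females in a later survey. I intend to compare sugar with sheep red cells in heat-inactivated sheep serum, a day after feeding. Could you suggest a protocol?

A quick finding of no change could lead you to pool females that really differ, since wild mosquitoes drink unheated blood. In naturally infected Aedes albopictus, Wolbachia transcripts rise six hours after unheated human plasma but not after heated plasma. If complement destruction is behind that, heated serum might do the same, though your species, strain, blood source and timing could each change the outcome. Test it in your own line.

1. Buy one lot of unheated serum and heat half at 56°C for 30 minutes.
2. Mix 500 μL of each half with 500 μL of the same washed sheep cells.
3. Divide one cohort among those two meals and sugar.
4. At 24 hours, collect about four pools of five abdomens per diet.
5. Measure groEL RNA against a stable host reference. Compare the meals with each other and with sugar, and report each with a confidence interval.

Keep fed and unfed females separate in the survey unless the unheated meal's interval against sugar excludes any difference that would matter to you.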